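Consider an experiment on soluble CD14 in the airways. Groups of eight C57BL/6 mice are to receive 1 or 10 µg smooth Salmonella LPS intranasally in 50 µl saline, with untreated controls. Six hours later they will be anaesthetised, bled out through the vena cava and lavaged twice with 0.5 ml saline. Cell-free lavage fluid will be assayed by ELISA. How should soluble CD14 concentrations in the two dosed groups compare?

Lavage washes out the thin layer of fluid lining the airways and alveoli. Once cells have been removed, the ELISA measures the soluble CD14 in that diluted fluid, whatever its origin. Because every mouse is washed with the same volume, concentrations can be compared between groups.

LPS activates TLR4 in the lung, increases CD14 expression and promotes its shedding and secretion by macrophages, with further contributions from recruited neutrophils and epithelium. Six hours is long enough for the protein to accumulate, and 10 µg generally provokes stronger inflammation than 1 µg.

Plasma also contains soluble CD14, so could leakage distort the comparison? Bleeding the mice out reduces blood contamination during collection, although it cannot remove protein that has already crossed an inflamed barrier. Any such protein, however, really is in the airspaces, and leakage should increase with dose just as local release does. It would matter for a claim about which cells supplied the CD14, but it would not reverse the ranking of the concentrations.

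Soluble CD14 should therefore be higher after 10 µg than after 1 µg, with both groups above the low level in untreated mice. The difference will probably be well under tenfold, since inflammatory responses rarely rise in proportion to the dose.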